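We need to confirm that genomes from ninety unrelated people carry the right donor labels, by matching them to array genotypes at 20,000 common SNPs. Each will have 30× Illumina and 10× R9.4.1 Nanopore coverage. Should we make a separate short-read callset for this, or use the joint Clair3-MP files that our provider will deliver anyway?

Those files will blend ample clean evidence with scanty noisy evidence, which can corrupt otherwise correct calls. At your depths, joint calling can roughly triple small-variant error, with indels worst affected. Reports from other labs are mixed, so check that on a truth sample if you ever use the files for variant discovery.

For that loss to matter, though, your conclusion must depend on a small fraction of the calls. Yours doesn't. The correct donor will agree at nearly all 20,000 SNPs, while an unrelated person will disagree at thousands. A percent or two of wrong genotypes cannot close that gap. Use the delivered joint files and run your normal concordance comparison.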